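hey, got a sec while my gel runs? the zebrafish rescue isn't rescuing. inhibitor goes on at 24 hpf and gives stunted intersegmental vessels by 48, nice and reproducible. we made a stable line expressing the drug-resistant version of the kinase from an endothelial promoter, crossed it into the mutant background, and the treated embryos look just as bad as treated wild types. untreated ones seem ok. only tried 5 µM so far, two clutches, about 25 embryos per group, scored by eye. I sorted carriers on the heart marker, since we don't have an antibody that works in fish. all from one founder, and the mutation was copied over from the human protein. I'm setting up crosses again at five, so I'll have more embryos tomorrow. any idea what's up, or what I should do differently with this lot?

My first suspect is too little transgene expression in the vessels. The heart marker only shows that the insert is there, and a single founder's insertion can easily be weak or silenced. The exception is if your mutants normally have bad vessels and those healthy untreated carriers are confirmed homozygotes. Then the transgene works, and dose becomes my top bet.

Dose matters because 5 µM may overwhelm the resistant kinase or hit a second target, hiding a rescue lower down. Third, the human mutation may leave the fish kinase sensitive or cripple it. Check the alignment before five, since residue numbers often differ.

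Set up extra pairs tonight, including another founder's line if you have one. At 24 hpf, dechorionate and treat marker-positive and marker-negative siblings with vehicle and 0.3, 0.6, 1.25, 2.5 and 5 µM, about 20 per group with matched DMSO. At 48 hpf, image them and measure around ten vessels over the yolk extension, blind. Genotype afterwards if the mutation is segregating. You're looking for a shifted curve, which scoring one dose by eye could easily miss.

Save about 20 untreated carriers and 20 noncarriers at 24 to 30 hpf for an in situ against a transgene-specific region. RT-PCR on extra embryos is quicker, but use trunks and include a no-RT control.

If expression is weak or absent, screen two or three more founders, ideally with a fluorophore linked to the kinase by 2A. Injecting that construct with Tol2 also gives you a quick mosaic test, comparing fluorescent and dark vessels in drug. If expression is good but the curves overlap, compare substrate phosphorylation by the wild-type and resistant fish kinases in cultured cells, with and without drug, and try another substitution if yours is sensitive or weak. Embryos with a weak allele might look fine untreated by relying on another kinase that the drug also hits.

Only with an expressed, fully active, resistant allele would I start blaming another tissue or target. VEGF receptors would be my first check then, since inhibiting them gives just this phenotype.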